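Calipers placed around a tumor in a mouse fed fish oil may register no shrinkage, although a lipid-metabolism drug has depleted the cancer cells. Fluid and dead tissue probably fill the space. A bulk measurement exaggerates one component whenever others contribute to it unnoticed.

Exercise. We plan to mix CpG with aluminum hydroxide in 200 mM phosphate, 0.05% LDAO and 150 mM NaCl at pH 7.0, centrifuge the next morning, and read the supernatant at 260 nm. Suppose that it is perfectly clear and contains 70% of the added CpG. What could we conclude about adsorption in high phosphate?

Solution. Nothing here measures the bound material itself. When an amount is inferred from what has vanished, every competing loss enlarges it, and the distortion is worst when the true amount is small.

The missing 30% is like the tumor's volume, and adsorbed CpG is like the living cancer within it. So much phosphate makes even aluminum hydroxide negative, and little CpG should bind. Meanwhile, 0.05% LDAO can take free CpG out of solution, probably as a precipitate, even at this pH and salt concentration and with nothing visible. Announcing a phosphate-resistant class of binding sites would therefore be premature, although some adsorption remains possible.

Suspect detergent incompatibility first, and test it, because findings vary between laboratories. The tumor calls for counting cells directly, whereas here we can simply leave out the adjuvant. Incubate and spin aluminum-free CpG with 0.05% LDAO and with none, and compare the supernatants against matched blanks. Take the detergent-free tube as full recovery, since the other may itself be depleted. If they differ beyond replicate error, lower the LDAO until they agree, and then repeat the binding measurement.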